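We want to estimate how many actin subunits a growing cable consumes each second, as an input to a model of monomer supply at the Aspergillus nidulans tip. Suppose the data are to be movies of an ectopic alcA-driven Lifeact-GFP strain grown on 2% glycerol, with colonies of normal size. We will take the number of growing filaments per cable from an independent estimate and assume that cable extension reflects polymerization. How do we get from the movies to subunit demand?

A cable that gains length ΔL in time Δt extends at v = ΔL/Δt. An actin filament holds about 370 subunits per micrometre, so with n growing filaments and v in micrometres per second, demand is

J ≈ 370 × n × v subunits per second.

The camera, however, records cables carrying a probe. Write their speed as v = f × v₀, where v₀ is the undisturbed speed and f describes the probe's effect. The calculated demand is then f times the undisturbed demand, however many cables are averaged.

Excess Lifeact stabilizes cables, and in this kind of strain on glycerol, f can be about one-sixth despite normal colonies. Your own f is unknown, so multiplying by six is unjustified. It must be brought toward one by lowering expression.

Start with overnight growth at 28°C in minimal medium containing 2% threonine plus 0.01% glucose. This largely restores dynamics in one established strain, at the cost of over nine-tenths of the tip fluorescence. Because your integration may differ, compare glycerol with threonine at several glucose levels near 0.01%, and benchmark against a separate native-locus, single-copy alcA GFP-tropomyosin strain on glycerol.

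If dimmer cables are faster and shorter, calculate J from the dimmest trackable condition. If they stay slow or disappear first, obtain v from a verified single-copy transformant or GFP-tropomyosin.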